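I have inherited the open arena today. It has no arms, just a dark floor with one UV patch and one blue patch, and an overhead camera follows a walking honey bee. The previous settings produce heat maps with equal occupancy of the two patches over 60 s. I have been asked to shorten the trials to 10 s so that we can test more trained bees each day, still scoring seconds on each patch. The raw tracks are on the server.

I cannot assume those settings will survive the cut. A heat map merges how many bees arrive with how long they remain. If UV holds them longer, whoever levelled the maps will have dimmed it until most went to blue first. A 10 s trial would capture mainly that early blue lead, and I could mistake it for a training effect.

I don't know that patches act like maze arms, so I'll extract the first patch visited and plot the share of bees on each patch every second. Blue leading and UV overtaking would show that the minute's total hid two biases. Departures from each patch lit alone will tell me whether retention differs.

The main job is recalibrating at 10 s. I'll run several ratios, compute (tUV − tBlue)/(tUV + tBlue) from the patch times, fit it against log ratio and take the zero. Fresh bees must then give a confidence interval within ±0.1. If first visits remain lopsided, I'll judge training against the first visits and time courses of equally exposed controls.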